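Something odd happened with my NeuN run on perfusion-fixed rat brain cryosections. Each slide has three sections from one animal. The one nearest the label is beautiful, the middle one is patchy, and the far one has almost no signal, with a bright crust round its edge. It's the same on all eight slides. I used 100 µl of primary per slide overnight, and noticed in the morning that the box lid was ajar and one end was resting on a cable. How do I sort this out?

Your far sections almost certainly dried out overnight. The cable tilted the box, so the primary ran towards the label end, and the open lid let the remaining film evaporate. That explains the identical gradient on all eight slides, and the crust is dried antibody and buffer salts. The good sections show that your antibody and fixation are fine.

Repeat on spare sections at the same dilution. Draw a hydrophobic barrier around each section, let it dry, and add about 50 to 100 µl per section, enough to form a shallow dome. Alternatively, use 300 to 400 µl inside one large barrier, since 100 µl is marginal for three uncovered rat brain sections. If antibody is scarce, 150 µl under a Parafilm coverslip spreads evenly and evaporates slowly.

Line the box with wet paper towel, raise the slides above it, seal the lid and leave it at 4°C on a shelf you have checked with a spirit level. Look after 15 minutes to confirm that the drops are staying put, as Triton helps liquid creep over the barrier. When changing solutions, handle one slide at a time so nothing dries between steps.

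Run one or two slides first. If all three sections stay wet and stain evenly, you're done. If the gradient persists, check that the far section is fully covered during blocking, washes and secondary, particularly in a Coplin jar, where the liquid level can vary.

If tissue is precious, soak the coverslips off in PBS, wash well, block again and repeat the primary and secondary. The middle sections may improve, but drying often leaves permanent background and the crusted ones are unlikely to recover. I would keep restained sections out of any quantification. The sections nearest the label are usable if evenly stained, but if the three represent different brain levels, repeat the full set so your sampling remains comparable.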